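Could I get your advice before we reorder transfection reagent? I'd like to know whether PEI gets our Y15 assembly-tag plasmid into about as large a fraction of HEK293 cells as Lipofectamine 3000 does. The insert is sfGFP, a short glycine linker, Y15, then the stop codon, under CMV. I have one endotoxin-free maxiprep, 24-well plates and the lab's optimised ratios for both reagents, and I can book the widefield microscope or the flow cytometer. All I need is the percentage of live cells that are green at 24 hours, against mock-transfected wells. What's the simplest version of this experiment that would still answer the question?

The first thing to consider is whether Y15 could distort the count. An assembly tag can gather sfGFP into bright puncta, which makes cells awkward to outline and score on a widefield image. A cytometer collects fluorescence from the whole cell, though, so clustered protein still registers when you use pulse area. Both reagents also deliver the same construct from the same maxiprep, leaving little room for the tag to favour either in a simple positive or negative call.

The reagents could differ in toxicity, and dying cells can look faintly green. Your ratios are already optimised and your denominator is live cells, so an ordinary viability gate deals with that. Any background from the reagents themselves should be small beside CMV-driven sfGFP, and your mock wells will show where it ends.

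Timing is the other plausible difference. Expression after PEI can build more slowly, so those cells may be dimmer at 24 hours. That would matter if you were comparing protein yield or assembly formation. However, sfGFP matures quickly, HEK293 cells express it strongly, and modestly bright cells will still clear the gate. Since 24 hours is the time you care about, any remaining lag is a fair part of the result.

I would use flow and a single plate. Seed eight wells from one suspension: three for PEI, three for Lipofectamine 3000 with its P3000, and one DNA-free mock for each. Transfect at your usual density and ratios, with equal DNA in the six test wells. At 24 hours, harvest them all the same way, add a far-red viability dye and collect about 10,000 live single cells per well. Set one green threshold that excludes both mocks, then compare the mean percentages.

If PEI comes within about ten percentage points of Lipofectamine, or beats it, order PEI. I am confident this small experiment will reveal any gap large enough to affect your purchase.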